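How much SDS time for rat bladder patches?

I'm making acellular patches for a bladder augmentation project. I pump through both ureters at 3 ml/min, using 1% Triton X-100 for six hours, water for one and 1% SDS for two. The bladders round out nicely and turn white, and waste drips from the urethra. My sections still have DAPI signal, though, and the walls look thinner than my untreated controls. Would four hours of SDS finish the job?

Best answer: Change the outlet first. On your next bladder, snip off the apex so that solution enters by the ureters and runs straight out of the hole, with nothing adding backpressure. If the organ rounds out, clear the hole or enlarge it.

Inflation looks as though it should drive detergent into the wall, but you can expect two or three times the residual DNA, along with heavy collagen and glycosaminoglycan losses. A thin wall with nuclear material is your cue to check drainage. More SDS in a full bladder removes only a little extra DNA and strips a lot more glycosaminoglycan. Stretching and slow washout are the suspected causes, though neither is confirmed.

Keep your present flow and schedule, then rinse for 24 hours with deionized water. The evidence is limited, so compare DAPI, DNA, collagen, glycosaminoglycans and thickness with your controls before settling on the shortest SDS time that clears nuclei.

You may still need nuclease to get below 50 ng DNA/mg dry weight. Check an extract for cytotoxicity before adding cells.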